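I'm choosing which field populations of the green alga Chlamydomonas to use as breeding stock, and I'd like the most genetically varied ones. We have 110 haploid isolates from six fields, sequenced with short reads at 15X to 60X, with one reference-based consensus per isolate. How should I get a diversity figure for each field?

Start by deciding which isolates are deep enough, because shallow ones will understate a field's diversity. Plot depth against distance to the reference and to a fixed panel equally related to every field, then retain isolates on the plateau. Within fields, average pairwise mismatches divided by all positions both isolates have called. Resist requiring calls across nearly all 110: polymorphic positions drop out first, leaving deceptively consistent, reference-like data. Where fewer than two isolates qualify, report that field's diversity relative to similarly shallow isolates from your best-sampled field, using the same genomic regions.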